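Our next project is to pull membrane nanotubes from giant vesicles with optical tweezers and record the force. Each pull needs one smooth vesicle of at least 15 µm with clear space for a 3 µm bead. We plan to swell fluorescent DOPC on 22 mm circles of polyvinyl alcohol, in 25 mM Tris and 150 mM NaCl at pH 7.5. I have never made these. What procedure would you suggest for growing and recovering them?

Choose the growth and recovery steps together, because you need a fragile product to come off a surface both alone and undamaged. Once such things have grown into a crowd, a mild shake tends to move the whole crowd, and harsher treatment harms its members. It is easier to give them room from the outset.

Your NaCl is what brings the crowding. Low-salt recipes tell you to tap the chamber, because their vesicles are already separate spheres. In saline they become close-set hemispheres joined to the film, perhaps through changes in stiffness and bilayer spacing. Tap those and you get compact clusters with little room for a bead. Sonicate them and you get smaller vesicles carrying debris and internal tubules, which could feed membrane into your tube and distort the force.

What you want is a scant lipid coat and a pipette harvest. Begin with 5 µl of 1 mg/ml DOPC spread uniformly on each circle. After at least two hours under vacuum, add 1 ml of buffer and leave the chamber undisturbed for about an hour at room temperature. Hold a tip just above the film and gently cycle 200 µl through it. Carry the suspension in a cut tip to a chamber pretreated for five minutes with 3 mg/ml beta-casein. This recipe rests on qualitative imaging, so expect to adjust it, reducing the lipid if vesicles arrive clustered and slowing your pipetting if they arrive small or tubulated.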